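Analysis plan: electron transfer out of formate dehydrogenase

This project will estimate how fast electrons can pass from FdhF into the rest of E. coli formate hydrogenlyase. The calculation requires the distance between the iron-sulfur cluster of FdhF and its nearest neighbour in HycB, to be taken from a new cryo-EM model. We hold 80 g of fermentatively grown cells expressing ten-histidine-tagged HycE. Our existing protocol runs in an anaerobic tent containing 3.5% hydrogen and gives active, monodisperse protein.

The distance can be measured only in particles that carry FdhF, so the sample will be prepared in air. The tent protocol protects hydrogenase activity but leaves mere traces of FdhF, and neither more micrographs nor a different lysis method can be expected to compensate.

1. We will keep all work aerobic from cell breakage to grid freezing. A first 15 g portion will be sonicated in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
2. We will clear the lysate at 4,000g for 15 minutes and collect membranes at 100,000g for one hour. Extraction will use 0.5% LMNG for one hour, and later buffers will contain 0.005%.
3. Nickel resin will be loaded and washed with 50 mM imidazole. Elution is expected at about 70–300 mM.
4. After gel filtration without imidazole, we will keep the earlier main species, since the later one lacks HycC and HycD.
5. Pooling will depend on an 80 kDa band co-eluting with the Hyc subunits, identified as FdhF by mass spectrometry. Activity and peak shape say nothing about its presence. We will measure the yield before using more cells.
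6. Because occupancy will be partial, we will classify particles for FdhF density and refine the occupied class, checking for contacts with HycB and HycF.
7. We will measure the edge-to-edge cluster distance in that class and carry its uncertainty into the rate estimate.

The result will be reported as applying to the air-exposed complex. Expect hydrogen uptake about 20-fold lower, with possible damage to the [NiFe] site, proximal cluster and membrane junction. Any extension of the calculation to the active site will require a separate anaerobic sample.

Evidence for the atmosphere effect comes from one laboratory, and its mechanism is unsettled. We can check it by splitting one cell batch between air and the tent, with matched lysis and buffers, and comparing FdhF-to-HycE ratios.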